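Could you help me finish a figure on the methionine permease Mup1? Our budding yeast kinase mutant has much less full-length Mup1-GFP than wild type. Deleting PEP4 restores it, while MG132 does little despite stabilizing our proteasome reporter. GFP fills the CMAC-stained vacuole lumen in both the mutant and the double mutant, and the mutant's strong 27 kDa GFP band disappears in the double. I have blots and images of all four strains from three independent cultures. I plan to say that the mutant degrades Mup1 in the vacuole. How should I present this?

Your conclusion is sound, and you can build the figure from the data you have.

Rescue by PEP4 deletion can mislead when the recovered protein stays in the cytoplasm with no sign of delivery. That is chiefly a concern for soluble proteins under nutrient control, because losing vacuolar proteolysis might alter the signal that destabilizes them. Your protein is membrane cargo that visibly reaches the lumen and releases GFP in a Pep4-dependent way, so the usual reading applies.

1. Quantify full-length Mup1-GFP in wild type, the kinase mutant, pep4Δ and the double mutant. Use unsaturated exposures, normalize to total protein, and express each value relative to wild type on the same blot.

2. From those lanes, calculate free GFP / (free GFP + full-length fusion). GFP survives in the vacuole after the permease is digested, so this fraction summarizes processing. Plot it beside the abundance data.

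3. Show the GFP, CMAC and merged images with identical display settings across strains. Subtract background and report the share of each cell's fluorescence that lies inside the vacuole.

4. Plot each of the three cultures as its own point, and use cultures as the replicates for any statistics.

5. Put the MG132 lanes next to the stabilized reporter, so readers can see that the drug worked.

For the results section, you can write: "Mup1-GFP is degraded in the vacuole in the kinase mutant, as shown by luminal fluorescence, Pep4-dependent release of GFP and recovery of the full-length protein upon PEP4 deletion." You need no further experiments to support that sentence.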